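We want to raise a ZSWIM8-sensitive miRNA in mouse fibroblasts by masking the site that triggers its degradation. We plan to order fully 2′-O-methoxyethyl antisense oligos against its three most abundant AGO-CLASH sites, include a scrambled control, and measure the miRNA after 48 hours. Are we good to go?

You're choosing on an intermediate stage, which flatters candidates that fail later. Polymer microchannels, for example, can look perfect when cast and then flatten during sealing.

Chimeras capture binding, but degradation usually takes extensive 3′ pairing too. That is probably why abundant sites can disappoint, and you could mask three ordinary targets and decide that masking doesn't work.

Reselect from all bound sites. Insist on a perfect seed match, at most seven consecutive mismatches after it, six consecutive pairs within the miRNA's last 13 bases, and conservation of both paired segments. Order oligos for those with the strongest predicted binding to the 3′ region alone. Not every lab finds counts misleading, so first try both rankings on known triggers in your data.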